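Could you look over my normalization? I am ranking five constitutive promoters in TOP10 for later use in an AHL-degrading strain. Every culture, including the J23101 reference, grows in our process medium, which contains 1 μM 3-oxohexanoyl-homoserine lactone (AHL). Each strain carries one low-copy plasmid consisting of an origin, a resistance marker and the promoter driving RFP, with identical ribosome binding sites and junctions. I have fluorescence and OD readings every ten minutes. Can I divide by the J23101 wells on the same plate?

Yes, you can. Giving a J23101 reference AHL becomes a problem when its cells also express LuxR, because the two together can repress that promoter and inflate every ratio. Your plasmids carry only an origin, a marker and a reporter, and TOP10 has no luxR of its own. Your reference is therefore suitable in the medium you used.

1. Subtract the medium blank from OD and the background fluorescence from your RFP readings to obtain F.
2. Find each culture's exponential phase, where the logarithm of OD rises linearly with time.
3. Calculate S = (dF/dt)/OD and average it across that interval.
4. Divide each candidate's S by the mean S of the J23101 wells on that plate. This gives Relative Promoter Units.
5. Rank the candidates using the mean and spread of independent cultures.

In your methods, state that the reference lacked LuxR and grew with 1 μM AHL. Keeping all six strains in process medium gives you a fair comparison under the conditions you care about.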